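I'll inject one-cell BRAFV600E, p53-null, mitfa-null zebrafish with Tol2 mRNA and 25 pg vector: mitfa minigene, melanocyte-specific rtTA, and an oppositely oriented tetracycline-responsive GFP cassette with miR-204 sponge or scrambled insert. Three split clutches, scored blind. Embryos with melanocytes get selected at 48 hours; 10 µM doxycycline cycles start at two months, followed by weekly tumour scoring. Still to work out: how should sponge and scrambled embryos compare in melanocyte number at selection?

At 48 hours these embryos have never seen doxycycline, so melanocyte number should reflect rescue by the mitfa minigene, which is identical in both vectors. If I imagine the study eventually giving a misleading tumour result despite split clutches, blind scoring and a scrambled control, the step I would look back to is the uninduced period. A leaky sponge could have altered the melanocyte population before induction, and a leaky scrambled insert would not reproduce that effect.

How plausible is this? Tetracycline-responsive promoters have some basal activity, injected embryos carry extra plasmid copies, and nearby mitfa regulatory sequences could stimulate the promoter regardless of orientation. Since miR-204 functions in pigment cells, I can't call it irrelevant. However, a sponge works by competition and needs abundant transcripts to sequester much of a microRNA, which can be difficult even with full induction. The opposite orientation limits sense read-through, and rtTA is largely inactive without its drug. Leak would have to approach induced levels in many cells, and the resulting inhibition would then have to change melanocyte specification or survival within two days. I think that combination is unlikely. Because the sponge is on the GFP transcript, substantial leak should also be visible as green melanocytes, particularly in the scrambled group, where miR-204 cannot repress the reporter.

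Mosaic delivery will have a much larger effect, giving anything from no melanocytes to many per embryo. With equal doses of nearly identical vectors, though, that creates scatter without favouring either group.

I therefore expect sponge and scrambled embryos to have similar melanocyte numbers at selection, and similar proportions showing rescue, with wide variation between individuals and generally fewer melanocytes than wild-type fish. I would go ahead as planned, applying the same selection threshold to both groups and noting counts and any uninduced GFP while sorting.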